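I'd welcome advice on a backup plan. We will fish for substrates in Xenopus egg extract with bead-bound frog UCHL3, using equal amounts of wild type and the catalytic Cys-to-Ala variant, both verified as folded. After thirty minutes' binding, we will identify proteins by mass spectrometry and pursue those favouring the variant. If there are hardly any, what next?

Misfolding is what most colleagues would suggest, but your verification covers it. My concern is that an expectation about mechanism has become an entry requirement, which shuts out anything real that works differently. Similarly, vaccine antigens designed to cluster can fail a particle-size test and still raise strong antibody responses.

You expect dead enzyme to hold substrates best. Yet the human mutant loses Ku80, which wild type binds and deubiquitylates in vitro, probably because free ubiquitin gets in the way. I can only suspect this in frog extract, but it would make a productive experiment look barren.

Next, score wild type against beads carrying just the tag, and count its reproducible partners as candidate substrates, including those absent from the variant. Blot the eluates for ubiquitin too. If mono- or di-ubiquitin stands out only with the variant, prioritise the wild-type-only proteins and test whether recombinant enzyme deubiquitylates them.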